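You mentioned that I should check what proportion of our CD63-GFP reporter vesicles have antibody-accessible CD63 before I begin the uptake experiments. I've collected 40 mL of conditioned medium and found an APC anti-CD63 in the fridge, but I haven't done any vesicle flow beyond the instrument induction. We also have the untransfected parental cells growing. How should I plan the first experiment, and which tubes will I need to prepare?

Make the first run a pilot to find the right dilution, antibody dose and staining volume, measuring the percentage of GFP-positive events that are APC-positive. Book an EV-capable cytometer with facility help, and check that the antibody matches your CD63's species and binds an extracellular epitope (H5C6 does for human).

Collect matching parental medium. Spin both at 300 g for 10 minutes and 2,000 g for 20 minutes, then concentrate 10 mL to about 0.5 mL on a 100 kDa filter and get a particle count. Freeze the remainder in aliquots.

Prepare buffer alone, antibody alone at each dose, parental EVs with and without antibody, unstained reporter EVs, reporter with APC isotype at each dose, and reporter with anti-CD63 at 2.5, 10 and 20 µg/mL. Spin the antibody first at 16,000 g for 10 minutes to remove aggregates. Stain about 10^7 vesicles in 100 µL for an hour at room temperature in the dark, then dilute about 100-fold in filtered PBS.

Small, crowded reactions can undercount CD63 even when extra antibody changes nothing. Your clone and vesicles may differ, so add two tubes at 10 µg/mL, one with a quarter of the vesicles and one in 25 µL. Choose conditions where more antibody, more volume and fewer vesicles no longer raise the percentage.

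Trigger on GFP, setting the threshold with unstained parental EVs, and gate APC using the unstained reporter and isotype. Stained parental EVs carry native CD63, so they should be GFP-negative but APC-positive on an APC trigger.

Run twofold dilutions of your best tube, checking that counts halve while brightness holds, then add 0.1% Triton X-100 to confirm the events disappear. Treat the percentage as a minimum for detectable reporter vesicles, since dim or incomplete APC staining will be missed.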